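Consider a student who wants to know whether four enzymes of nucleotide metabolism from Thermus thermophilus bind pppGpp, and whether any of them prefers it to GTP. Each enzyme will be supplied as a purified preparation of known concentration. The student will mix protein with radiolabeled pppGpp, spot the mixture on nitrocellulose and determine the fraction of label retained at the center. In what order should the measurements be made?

Binding should be measured first, and competition afterward. That order can be risky in a lysate library, where hits must clear a plate-based cutoff and a borderline target may emerge only in a pass containing GTP. These four enzymes are purified, however. There is no lysate background or plate cutoff, and each protein is judged by its own binding curve.

Prepare a dilution series of each enzyme with about 0.2 nM ³²P-pppGpp, and include a protein-free control. Spot replicates, image the dried membrane and plot fraction bound against protein concentration. Where the signal rises and saturates, fit the curve to estimate the dissociation constant.

For each binder, choose a protein concentration that gives a clear signal below saturation. Add increasing amounts of unlabeled GTP, with unlabeled pppGpp in a parallel series, and compare how readily they displace the probe. Extend GTP into the millimolar range if the conclusion is meant to apply to cells.

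The student should therefore obtain four competitor-free curves and run competition only on the enzymes that bind.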